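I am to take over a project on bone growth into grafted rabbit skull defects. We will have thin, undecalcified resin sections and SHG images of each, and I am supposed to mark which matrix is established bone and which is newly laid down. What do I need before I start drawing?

I can't assume bright means established. In healing sheep lamellar bone, fibril-poor deep osteoid can be brighter than bone. Perhaps mineral weakens bone's signal, or perhaps osteoid collagen differs in density, orientation or packing, naturally or through dehydration; neither account leads. Rabbit skull might show the same reversal, so I need to look.

I'll map calcium on several of the imaged sections, register each pair internally and see whether SHG spills beyond the mineral. If it does, I'll try drawing my regions from the calcium maps first.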